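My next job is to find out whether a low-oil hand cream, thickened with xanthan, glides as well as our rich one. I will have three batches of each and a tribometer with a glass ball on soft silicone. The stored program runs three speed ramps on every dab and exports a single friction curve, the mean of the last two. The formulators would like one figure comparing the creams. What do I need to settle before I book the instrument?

I need the raw ramps, because that export assumes the first is only running-in and the others are interchangeable. In some thickened mayonnaises on a soft contact, friction drops ramp after ramp on the same portion, proportionally more with reduced fat. Leaving out the first can nearly wipe out the richer product's advantage. I don't know that hand creams do this, but they are thickened emulsions too, and saving everything costs almost nothing.

I also need real replicates. A second ramp inherits whatever the first did to the cream or the silicone, so I'll use several fresh dabs per batch, cleaning and drying between them. Four seems a workable start.

At each speed I'll average ramp one across dabs, and do likewise for ramps two and three. Then I'll plot both creams by ramp number and dab order to see whether their gap narrows or their ranking flips. A fall that recurs with each dab would argue against permanent wear, though it wouldn't separate cream breakdown from a washable film.

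If the ramps match within scatter for both creams, I'll keep one average per dab. If they drift every time, the figure gets three panels, starting with ramp one.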